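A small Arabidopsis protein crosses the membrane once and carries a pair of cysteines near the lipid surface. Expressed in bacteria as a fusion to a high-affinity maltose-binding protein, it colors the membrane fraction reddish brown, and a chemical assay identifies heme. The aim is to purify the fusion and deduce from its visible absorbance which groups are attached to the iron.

Begin with what produces the signal. The Soret band reflects the iron's present ligands. Two thiolates typically give peaks near 370 and 450 nm, whereas one gives a single peak at 370–385 nm, much like free hemin.

Next, consider how the sample reaches the cuvette. Purification replaces the bilayer with detergent, right beside the candidate ligands. If that change displaces one cysteine, the other can still hold the heme. The protein stays colored and yields a believable spectrum of an altered site.

It follows that one detergent cannot distinguish a true one-thiolate site from a disrupted two-thiolate site. The detergent must therefore be varied while the membrane batch and buffer stay fixed. Purify one portion in fresh Triton X-100, at 1% for solubilization and 0.1% subsequently, and another in dodecyl maltoside, at 2% and 0.2%. Subtract matching blanks. Since a mutation can only reveal a bond that survived purification, examine mutants wherever six-coordination persists, and report both conditions.

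Experimental support is limited and the mechanism is unproven. Some proteins will look alike in both detergents, and even agreement does not establish native coordination.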